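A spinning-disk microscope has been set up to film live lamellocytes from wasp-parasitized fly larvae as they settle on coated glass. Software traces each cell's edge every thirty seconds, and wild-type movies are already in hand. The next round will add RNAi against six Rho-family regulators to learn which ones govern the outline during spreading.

Express the hairpins with Tep4-Gal4. Each movie reflects the protein remaining at bleeding, which depends on how strongly and how long its synthesis was suppressed. Lamellocytes form in roughly two days, so the late, weaker atilla-Gal4 risks normal-looking movies. Tep4-Gal4, nominally a progenitor driver, is active in lamellocytes too. Brighter reporter expression does not prove better knockdown, so fix and stain after filming: the target should fade from lamellocytes and remain in adjacent plasmatocytes. Validate edge tracking with frl, Rac2 or Cdc42 RNAi, which produces stellate cells. WAVE or Arp2/3 loss leaves lamellocyte outlines intact.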